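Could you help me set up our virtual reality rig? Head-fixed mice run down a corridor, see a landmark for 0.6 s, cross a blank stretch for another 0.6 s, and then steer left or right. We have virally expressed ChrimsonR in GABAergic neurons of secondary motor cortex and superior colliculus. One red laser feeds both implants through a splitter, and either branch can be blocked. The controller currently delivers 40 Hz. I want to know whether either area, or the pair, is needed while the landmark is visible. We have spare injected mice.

Settle the pulse rate first. Inhibition driven through ChrimsonR can last far longer than opsin and GABA-A decay times suggest, and 40 Hz may be about four times what cortex needs. If cortex stays suppressed into the blank stretch, you could blame landmark processing for a failure of memory. Tapering the light addresses rebound, but cannot be assumed to prevent this.

1. Use awake spare mice with the same expression time as your runners. Record with an optrode whose fiber ends 200–300 µm above the electrode tip.

2. Set 2 ms pulses of 635 nm light at 2 mW, measured at each patch cable tip after the splitter. Begin at 10 Hz in cortex and 20 Hz in colliculus, where slower trains may silence only partly. These values rest on little evidence and may not hold with weaker expression, so calibrate each area.

3. Try 5, 10, 20 and 40 Hz about 20 times each, recording 4 s of baseline, a 0.6 s train and several seconds afterward.

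4. For suppressed units, compute suppression as 1 − (train firing rate / baseline firing rate). Measure spiking between pulses, rebound and time back to baseline too.

5. Keep the lowest rate that suppresses almost completely, provided recovery takes only a small part of the blank stretch. Go slower if inhibition lingers and faster if spikes return between pulses. If no rate does both jobs, vary power and pulse width.

6. For joint illumination, use the lower of the two chosen rates and report the other area as partly silenced. Compare this only with single-area trials at identical settings.

7. Interleave trials with light between corridor runs. Steering should be unchanged, although that cannot exclude spillover into the blank stretch.

When interpreting collicular effects, remember that its GABAergic projection neurons may also inhibit distant targets.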